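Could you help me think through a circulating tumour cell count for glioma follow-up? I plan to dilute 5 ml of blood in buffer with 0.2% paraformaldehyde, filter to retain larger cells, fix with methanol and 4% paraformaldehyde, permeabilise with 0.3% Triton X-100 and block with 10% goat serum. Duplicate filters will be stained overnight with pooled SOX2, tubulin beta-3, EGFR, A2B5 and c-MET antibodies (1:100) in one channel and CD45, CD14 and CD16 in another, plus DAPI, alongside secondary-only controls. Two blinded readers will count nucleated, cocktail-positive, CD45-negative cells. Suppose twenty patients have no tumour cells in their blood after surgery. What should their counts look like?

The count depends on whether anything besides a glioma cell can be large, nucleated, cocktail-positive and CD45-negative. Leukocytes are the obvious worry, since 5 ml holds roughly 30 million and some will stay on the filter. Your CD45, CD14 and CD16 channel should exclude nearly all of them, although an occasional damaged or weakly stained cell could slip through.

The larger problem is normal cells that lack those exclusion markers. Filtration also retains circulating endothelial cells, megakaryocytes and skin cells picked up by the needle, and none of your five markers is specific to glioma. Keratinocytes express EGFR and c-MET, and endothelial cells can express c-MET and tubulin beta-3. With the antibodies pooled, any one is enough to score a cell, and surgery itself increases endothelial shedding. Genuine glioma counts are often only a few cells per sample, so even one or two such cells would change the interpretation.

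Secondary-only controls won't expose this, because the primary antibodies are binding their real targets. Both readers could also agree perfectly on a cell that meets your definition but isn't malignant.

I would therefore expect a low, nonzero background across the twenty patients. As a rough guess, some will score zero and others one to several cells, possibly more soon after surgery, so calling any positive cell residual disease would misclassify some of them. The actual background has to be measured. Run the full stain on healthy donors and on patients having non-tumour cranial surgery, sampled at matching times, and set your threshold from those counts. Discard the first few millilitres of each draw, add CD31 and CD41 to the exclusion channel, and confirm candidate cells against an alteration known from the patient's tumour, such as IDH1 R132H or EGFR amplification.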